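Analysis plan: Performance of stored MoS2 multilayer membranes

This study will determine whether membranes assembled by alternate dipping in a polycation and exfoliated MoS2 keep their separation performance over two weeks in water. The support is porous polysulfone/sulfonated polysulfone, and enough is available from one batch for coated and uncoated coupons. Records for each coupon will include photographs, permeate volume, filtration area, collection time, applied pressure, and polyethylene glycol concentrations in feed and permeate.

The primary analysis will use coupons dried at 60 °C for 10 minutes between the final rinse and first storage. Continuously wet handling would protect against restacking and pore collapse, but it can let the coating detach, so that a preparation fault would be mistaken for aging. Complete drying will be avoided because it destroys support permeability.

Fabrication will be held constant. We will use a nanosheet polycation matched in size to the MoS2, since free polymer appears to leave aggregates prone to restacking. Each layer will be deposited for 15 minutes at 0.5 g/L and pH 7 and then rinsed. Coupons will carry nine bilayers, below the onset of delamination at roughly twelve.

Adhesion will be assessed first. Dried coupons and never-dried controls will be immersed and scored for floating film and exposed support. This check is needed because the drying recommendation has only visual backing, limited to one support type and one condition.

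Permeability will next be calculated as volume/(area × time × pressure), in L/m²/h/bar, for coated and bare coupons with and without drying. We will subtract the bare support's absolute loss from the coated membrane's absolute loss. A remainder near zero will point to the support, whereas a clearly positive one will suggest restacking. We will allow for an overall decline of around a fifth. If several drying conditions prevent detachment, we will adopt the mildest.

Stability will be judged by steady-state polyethylene glycol rejection, calculated as 1 − (permeate concentration/feed concentration), before and after storage. High flux will not count as evidence of integrity, because missing coating also raises it. Any coupon that fades or loses rejection will be examined for detachment before oxidation is considered. Conclusions will be restricted to dip-coated films on this support.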